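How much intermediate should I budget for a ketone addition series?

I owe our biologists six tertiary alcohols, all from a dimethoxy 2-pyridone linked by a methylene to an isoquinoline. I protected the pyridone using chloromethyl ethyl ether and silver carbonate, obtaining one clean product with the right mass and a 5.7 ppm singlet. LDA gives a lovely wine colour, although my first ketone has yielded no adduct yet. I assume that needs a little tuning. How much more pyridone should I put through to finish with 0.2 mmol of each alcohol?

Hold off on scaling up, because your intermediate is probably N-protected. Silver directs ordinary alkyl halides to pyridone oxygen, but with chloromethyl ethyl ether it can give only the N-isomer. That compound can form the normal coloured anion and still give no adduct, presumably because the anion is too stabilised. More material will not fix this.

1. Take a carbon spectrum, since your mass and proton singlet fit either isomer. The protecting group's methylene should be near 91 ppm on oxygen or 71–78 ppm on nitrogen. HMBC correlations from its protons to both carbons flanking nitrogen confirm N-attachment.
2. If it is on nitrogen, dissolve a small portion of unprotected pyridone in dry DMF at 0.3 M. Add DIPEA (2 equivalents), then chloromethyl ethyl ether (3 equivalents), with no silver. Use a hood, as the chloride is a volatile carcinogen.
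3. Stir for about 3 hours at room temperature, add water, and extract with ethyl acetate.
4. Measure the crude isomer ratio by NMR. Oxygen may be favoured by roughly four to one. If the ratio is poor, vary solvent polarity first, remembering that less polar solvents tend to favour nitrogen.
5. Separate on silica, beginning with 9:1 hexanes/ethyl acetate, and confirm the O-ether by its carbon shift.
6. Treat it with LDA (1.2 equivalents) in THF at −78 °C for 90 minutes, then add one ketone and allow 5 hours.
7. Calculate the pyridone required as the total alcohol wanted divided by the product of the step yields. Provisionally allowing for the loss of half at both protection and addition gives 1.2/(0.5 × 0.5), or about 5 mmol, plus an allowance for deprotection.

The evidence for this selectivity is slim, and other ring systems can differ in both isomer ratio and reactivity. Replace those planning figures with your own small-scale yields before committing your stock.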